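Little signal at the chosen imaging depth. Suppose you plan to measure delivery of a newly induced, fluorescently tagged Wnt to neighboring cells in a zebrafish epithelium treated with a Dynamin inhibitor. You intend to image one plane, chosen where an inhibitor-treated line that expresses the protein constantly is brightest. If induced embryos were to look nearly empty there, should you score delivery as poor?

Collect stacks through the whole epithelium, in embryos induced as the inhibitor takes effect, before scoring anything. Space the sections about 0.5 µm apart and look for puncta as well as outlined membranes.

A plane borrowed from a constitutive line can miss new protein. In Dynamin-blocked fly wing discs, constitutive, cholesterol-modified Hedgehog-GFP collects on basal membranes and in more apical puncta. Induced at the onset of the block, it still arrives, but appears chiefly as puncta without visible basal buildup. You need not settle whether old or excess protein accounts for that difference to see that a basal image would undercount delivery.

A Wnt in drug-treated fish may or may not behave this way. Give several constitutive and several induced embryos the same treatment, image them at identical settings, and compare membrane signal and puncta by depth. Add uninduced embryos for background and vehicle-treated embryos for unblocked delivery.

Score delivery as poor only if the complete induced stacks show it against those controls.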